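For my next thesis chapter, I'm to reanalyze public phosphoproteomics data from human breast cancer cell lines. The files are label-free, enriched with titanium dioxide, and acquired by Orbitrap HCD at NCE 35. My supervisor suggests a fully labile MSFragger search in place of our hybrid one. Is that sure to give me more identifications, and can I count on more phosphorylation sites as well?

For spectrum matches, yes. With human label-free data at this energy, I can expect about 15% more than hybrid gives. Unique peptides may gain less, and it is unsettled whether the extra matches, or multiply phosphorylated peptides, will localize as well. I'll have to count sites separately.

First I'll take phosphate off the variable modification list and run labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899 Da. Delta mass localization and neutral loss removal stay on, the fragment remainder is −18.01056 Da, and the diagnostic and peptide remainder fields stay empty. I'll report shifts as variable modifications and validate with Percolator at 1% FDR. Site assignment follows in PTMProphet, using lability mode without the phosphoric acid neutral loss.

On a few files, I'll divide the three allowed phosphates between variable modifications and offsets as 3:0, 2:1, 1:2 and 0:3. I'll tally matches, peptides and confident sites, keeping singly and multiply phosphorylated forms apart. If 0:3 leads with no loss of sites, the chapter uses it. Otherwise I'll use the best hybrid, or conventional if that leads.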